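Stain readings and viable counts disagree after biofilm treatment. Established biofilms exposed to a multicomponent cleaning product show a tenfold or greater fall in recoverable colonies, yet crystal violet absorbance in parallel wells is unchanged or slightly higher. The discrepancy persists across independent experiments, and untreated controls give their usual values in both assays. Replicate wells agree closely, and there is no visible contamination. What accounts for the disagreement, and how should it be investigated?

Most likely, the product kills cells without removing them. Crystal violet stains dead cells and matrix too, so biomass can persist as viability falls. Test the possibilities in this order:

- For killing without removal, image with live/dead staining. Unchanged coverage with mostly damaged cells supports it.
- Product residue may bind dye, explaining the slight rise. Stain product-treated, cell-free wells, and rinse more thoroughly if they colour.
- Carryover may suppress colonies. Use a neutraliser such as Dey-Engley broth, validated by spiking neutralised product with a small known inoculum.
- Treated cells may clump or resist recovery. Inspect the suspension, stain the harvested wells, and adjust scraping or sonication.

If the controls are clean, report killing and removal separately. Otherwise, test the ingredients individually to find the interference.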